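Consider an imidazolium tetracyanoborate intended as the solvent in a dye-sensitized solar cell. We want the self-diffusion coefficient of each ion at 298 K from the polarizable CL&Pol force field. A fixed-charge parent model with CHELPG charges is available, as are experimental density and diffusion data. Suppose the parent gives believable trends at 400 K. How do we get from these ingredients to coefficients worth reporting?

The natural first move is to carry the parent's charges over and fit the resulting displacements. Following the calculation backward shows why more is needed.

A diffusion coefficient comes from the mean squared displacement, which at long times obeys MSD(t) = 6Dt + constant. Displacements come from forces, and the intermolecular forces depend on partial charges, induced dipoles and Lennard-Jones terms. Longer sampling makes D more precise for those forces, whether or not they are right.

In CL&Pol, the induced dipoles are charges on springs responding to the local electric field. The parent lacks that response and is also about 100 K hotter, so its believable trends cannot validate the charges for our run.

Phosphonium tetracyanoborates at 298 K show how much this can matter. With CHELPG anion charges, their anions tend to aggregate and both ions diffuse several times too slowly, although the cations stay in the right order. Atomic dipole moment corrected Hirshfeld (ADCH) anion charges bring density and diffusion into line with experiment, provided that only cation–anion Lennard-Jones well depths are scaled. That scaling exists to avoid counting induction twice, but extending it to like ions with ADCH makes diffusion about tenfold too fast.

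We cannot assume that an imidazolium salt behaves the same way. Since both charges and scaling affect D, we have to vary the charges alone:

1. Build two polarizable models, one with CHELPG and one with ADCH anion charges.
2. Give them identical cation parameters, Lennard-Jones scaling, ion counts and run settings.
3. Equilibrate both at 298 K and constant pressure, and average their densities.
4. Obtain each ion's D as one sixth of the slope in the linear region of its MSD.
5. Calculate D(ADCH)/D(CHELPG). A severalfold difference shows that the charge choice matters for this solvent.
6. Set both models against the experimental density and diffusion, and report the coefficients from the one those data support.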